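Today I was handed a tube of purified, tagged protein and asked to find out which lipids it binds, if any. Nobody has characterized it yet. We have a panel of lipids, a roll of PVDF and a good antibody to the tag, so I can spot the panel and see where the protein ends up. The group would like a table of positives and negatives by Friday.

A rushed table could list real ligands as negatives. If I block first out of habit, I may weaken or lose their signals, possibly because the blocker settles over the head groups. The membrane would look clean and give me no warning.

So the protein goes into the blocking buffer before the membrane does. I will spot a 0.01–10 mg/mL series of each lipid and leave it an hour to dry. It then goes directly into newly made 3% BSA in PBS with 0.1% Tween 20, already holding 1–5 µg/mL protein. After 90 minutes of rocking at room temperature, I will wash four times, ten minutes apiece, and probe for the tag.

I want solvent and nonbinding lipid spots, an unrelated protein with this tag, and a proven binding pair. The case for combining the steps is mostly qualitative, so I will photograph a pre-blocked replicate in the same frame after an equally long protein incubation. Friday's positives will stay provisional until liposome sedimentation supports them.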